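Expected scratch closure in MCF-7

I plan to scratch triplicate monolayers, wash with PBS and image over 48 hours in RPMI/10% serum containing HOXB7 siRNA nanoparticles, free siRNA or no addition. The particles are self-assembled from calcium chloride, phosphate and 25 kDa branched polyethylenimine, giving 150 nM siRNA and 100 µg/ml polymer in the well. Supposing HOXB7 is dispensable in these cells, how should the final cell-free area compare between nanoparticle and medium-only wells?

If HOXB7 is dispensable, any difference has to come from something else you add. The PBS wash is common to all wells, and free siRNA at 150 nM enters cells poorly and degrades in serum. Calcium phosphate could add some stress or precipitate in phosphate-rich RPMI, but at ordinary carrier amounts it is unlikely to stop closure.

The polymer is the serious concern. Branched 25 kDa polyethylenimine damages plasma membranes and mitochondria, typically becoming toxic at roughly 10 to 30 µg/ml, and you have 100 µg/ml for 48 hours. Your siRNA amounts to only about 2 µg/ml, so the polymer is in fiftyfold mass excess, with several hundred nitrogens per RNA phosphate. Serum and the mineral will bind some, but they would have to mask around nine-tenths of it throughout the experiment to make it harmless, which is unlikely. The free siRNA wells cannot reveal this, because they contain no polymer.

Expect a substantially larger final cell-free area in the nanoparticle wells, even with HOXB7 dispensable. Medium-only and free siRNA scratches should narrow similarly, though MCF-7 may not close fully, while the nanoparticle scratches will probably stall or widen as cells round up and detach. That could easily be misread as a knockdown effect on migration. Titrate the polymer to a dose that preserves viability over 48 hours, probably a few µg/ml, and confirm that knockdown persists. Then compare against identical particles carrying non-targeting siRNA, with a live/dead stain at the endpoint.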